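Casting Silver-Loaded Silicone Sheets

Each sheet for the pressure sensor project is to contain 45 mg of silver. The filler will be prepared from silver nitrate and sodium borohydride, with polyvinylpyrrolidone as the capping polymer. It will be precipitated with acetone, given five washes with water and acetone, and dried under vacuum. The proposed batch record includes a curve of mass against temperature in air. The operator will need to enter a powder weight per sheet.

Base the weight on a chemical assay of silver. Filler from this recipe still contains sodium borate after repeated washing with water and acetone. The salt can account for around a quarter of the crystalline material by weight, a figure too rough to use for correcting a batch.

1. Enter the heating residue as "maximum silver." Borate gives up water but does not burn away, so a steady final mass includes salt.

2. Collect an X-ray diffraction pattern with Cu Kα radiation from 4 to 90° 2θ, in 0.02° steps with 3.35 s counting. The low starting angle covers the region below silver's first peak, near 38°.

3. Compare peaks in that region with tincalconite and borax. A match to either identifies sodium borate.

4. If there is a match, first try centrifugal washes in water alone, since the salt is water soluble. Watch for aggregation and for particles lost with the supernatant. Dry and rescan to see what the washing achieved.

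5. Assay the final powder whatever the pattern shows, because polymer and noncrystalline salt escape diffraction. Digest an accurately weighed portion in nitric acid in a fume hood, make up to volume, and measure silver by atomic absorption or plasma emission spectroscopy. This step determines the dose.

6. Divide the silver found in the whole digest by the mass of powder digested. Then divide 45 mg by this fraction, which allows for everything that is not silver. A fraction of 0.50, for example, would call for 90 mg.

A new operator may ask, "Will switching to plain water definitely get the salt out of my batch?"

No, that cannot be promised, which is why step 4 includes another scan. Correct silver loading does not depend on complete removal, however. Finish all washing, assay the powder you will actually use, and cast the sheets with the weight from step 6.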